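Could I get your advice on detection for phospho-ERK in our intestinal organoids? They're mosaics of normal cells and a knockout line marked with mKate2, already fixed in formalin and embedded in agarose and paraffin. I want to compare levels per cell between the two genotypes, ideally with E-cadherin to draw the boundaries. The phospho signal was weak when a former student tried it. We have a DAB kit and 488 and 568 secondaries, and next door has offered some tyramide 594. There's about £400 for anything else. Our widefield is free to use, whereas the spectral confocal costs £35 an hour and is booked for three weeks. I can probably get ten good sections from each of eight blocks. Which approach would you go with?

I'd use tyramide for phospho-ERK on the widefield, but buy it in 488. Any mKate2 fluorescence surviving processing would overlap with 594 or 568, falsely raising the signal in just your knockout cells.

Keep red for genotype and put E-cadherin in 647, after checking you have a Cy5 filter. First examine an unstained section after retrieval. If mKate2 is too faint, use an antibody validated for it with your 568 secondary. Buy the tyramide and 647 secondary first, and try to borrow that antibody and an HRP secondary, as £400 may not cover everything.

Retrieve at pH 9 for 20 minutes, quench with 3% peroxide, and incubate with phospho-ERK overnight at 4 °C, trying 1:200 and 1:800. Follow with HRP secondary and five to ten minutes of tyramide. If primaries share a host, heat-strip before adding the others. Optimise on a few spare sections, including a no-primary control.

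Then stain three spaced sections per block together and image at fixed, unsaturated exposures. Compare genotypes within each organoid, matching crypt-like regions, and treat independent cultures as your replicates.

Without a Cy5 filter, drop E-cadherin and measure in and around DAPI-stained nuclei. DAB is a fallback for positive versus negative scoring, and the confocal is only worth the wait if the channels won't separate.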